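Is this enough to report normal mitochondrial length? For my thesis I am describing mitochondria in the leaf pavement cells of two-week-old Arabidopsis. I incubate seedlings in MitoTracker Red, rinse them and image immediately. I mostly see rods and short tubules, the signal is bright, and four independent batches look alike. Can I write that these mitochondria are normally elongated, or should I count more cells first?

More cells won't settle it. Arabidopsis mitochondria can appear bigger and more elongated with MitoTracker Red than with a genetically encoded label. All four batches received the dye, so they could be consistently wrong about native shape.

The essential change is to **measure your baseline in unstained plants that stably express a mitochondrial fluorescent protein**. A bright matrix marker is a good choice. Reporters can have their own effects, so back up your main claim with one targeted elsewhere, such as the outer membrane. If you add mutants later, cross the reporter into them.

If you still need the dye, test it. The evidence for this problem is narrow, with no established error size or safe dose.

1. Divide reporter seedlings between staining and a mock treatment, keeping solvent, incubation, rinses and time under the coverslip equal.

2. Segment both sets identically in the reporter channel. Find each seedling's median length and average the medians for each set.

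3. Calculate percentage bias as 100 × (stained / mock − 1). Get a confidence interval, for example by bootstrapping whole seedlings. A positive bias points to a change in the organelles themselves.

4. Overlay the channels in stained cells. Bigger dye outlines suggest a labeling or imaging artifact. Matching outlines are insufficient reassurance, because a mitochondrion that really lengthened is long in both.

5. If there is bias, use less dye for less time and repeat. Accept the protocol only once the interval excludes any difference that would change your description.

Throughout, stick to one cell layer and light history. Two to four hours of high light elongates epidermal mitochondria, although mesophyll mitochondria stay rounded. Check unexpected shapes by electron microscopy of undyed leaves, allowing for thin sections underestimating length.

If you must submit now, write: "Lengths refer to stained mitochondria and may overestimate native length." Leave out "normally elongated."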